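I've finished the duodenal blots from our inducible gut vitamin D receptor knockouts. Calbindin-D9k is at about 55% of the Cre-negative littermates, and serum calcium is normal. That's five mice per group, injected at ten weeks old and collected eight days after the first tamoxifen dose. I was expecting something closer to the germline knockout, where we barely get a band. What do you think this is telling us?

My best bet is that you collected before the full phenotype developed. If you dosed for five days, day eight is only about four days after the last injection. The epithelium takes three to five days to renew, so some villus cells could still carry calbindin made before they lost VDR.

Incomplete recombination is the other main possibility. Blot the same lysates for VDR, and run qPCR for S100g and the floxed Vdr exon if you saved tissue. Absent VDR with very low S100g mRNA points to lingering protein. Substantial remaining Vdr transcript points to poor deletion, and VDR staining will show whether whole crypts escaped.

The germline knockout may also be an unfair benchmark, since it has lacked VDR everywhere throughout life. Normal serum calcium doesn't argue against deletion, because bone and kidney compensate for poor absorption. PTH and 1,25-dihydroxyvitamin D are more informative if you have serum left.

Next time, I'd collect two to three weeks after the last dose, keeping tamoxifen-treated Cre-negative controls. Scrape mucosa from the same first few centimetres in every mouse, as calbindin falls steeply along the intestine. If deletion is patchy, use fresh tamoxifen at 75 to 100 mg/kg for five days. If it is complete and calbindin persists, give calcitriol and measure duodenal Cyp24a1 mRNA about six hours later for a sharper functional test.

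Expression induced on normal chow before deletion can mimic VDR independence, though it may not last in fast-renewing gut. If doubt remains, rear both genotypes without vitamin D, supporting calcium, then give tamoxifen, restore vitamin D and compare induction. First confirm that control calbindin falls and recovers.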